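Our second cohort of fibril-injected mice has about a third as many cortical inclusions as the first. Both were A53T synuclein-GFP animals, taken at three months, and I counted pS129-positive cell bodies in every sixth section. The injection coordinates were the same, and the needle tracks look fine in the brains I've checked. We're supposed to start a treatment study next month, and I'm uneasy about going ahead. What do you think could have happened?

My best bet is that the second cohort got less effective seed. Fibril activity varies with batch, storage and especially sonication, since long fibrils seed poorly. Check whether the lot, aliquot age, thawing or sonicator changed. I'd store single-use aliquots at −80°C, thaw at room temperature, sonicate just before surgery to fragments averaging about 50 nm or less, and keep them off ice. Mix before loading, because fibrils settle.

Next is staining or counting drift, which is the quickest to exclude. Stain spare sections from three or four animals per cohort together, then count them blind with identical settings. Compare GFP inclusions too. If those are similar between cohorts and only pS129 has dropped, suspect the antibody lot or fixation, and recount from a single staining run.

The mice could also differ in transgene expression, so check zygosity, sex, age at injection and breeders, and compare diffuse GFP in an unaffected region. If it is lower, confirm by western blot or copy number qPCR and use matched animals.

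Finally, a good track doesn't prove that the full dose went in. Reflux or a partial blockage usually gives a mix of normal and very low animals, whereas weak fibrils tend to lower everyone, so plot the counts by mouse, surgery day and operator. Check flow before each injection, infuse at 0.1 to 0.2 µl per minute and wait five minutes before withdrawing.

If the difference survives restaining, test the fibrils intended for the study now. Check their length by electron microscopy and seed primary neurons for 7 to 14 days, ideally alongside leftovers from the first cohort. If they seed well, reserve enough of that lot for the whole study, balance treatments across surgery days, and size the groups for the weaker cohort. If they don't, delay and make or obtain a fresh batch, then confirm it in a few mice at one month.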